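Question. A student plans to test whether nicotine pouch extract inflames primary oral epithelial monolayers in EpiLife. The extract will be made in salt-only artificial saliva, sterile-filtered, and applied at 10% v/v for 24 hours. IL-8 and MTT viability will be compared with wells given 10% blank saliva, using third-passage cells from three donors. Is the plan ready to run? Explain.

Model answer. Microbes from the pouch growing in the wells are the obvious worry, but filtration deals with them. The weakness is that no cells are left untreated. A comparator can provoke the very response being measured, which is then discounted from the treatment. In nematodes, for example, the unmetabolised mirror image of glucose looks an ideal control, yet can reproduce a glucose response and so conceal it.

Here the blank could use up part of the cells' capacity to release IL-8, and the student would underrate the pouch.

Although it contains no protein, this saliva at 5–20% can raise monolayer IL-8 with dose, reaching about 15-fold, without lowering viability. The reason is unknown and the evidence limited. Responses also differ by recipe, cytokine and model, with no consistent IL-8 rise in 3D tissues.

The student should therefore compare 1, 2.5, 5, 10 and 20% blank with medium, assaying supernatants neat, 1:5 and 1:25. She should adopt the highest percentage inside a preset tolerance and check that a known stimulus still works in it. If none qualifies, she should change model or extract in medium.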